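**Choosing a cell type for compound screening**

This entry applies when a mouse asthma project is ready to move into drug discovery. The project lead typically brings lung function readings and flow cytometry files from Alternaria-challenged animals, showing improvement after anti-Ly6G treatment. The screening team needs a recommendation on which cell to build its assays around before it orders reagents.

1. Hold the neutrophil assay order, because eosinophils in allergic lungs can express Ly6G and be depleted too.
2. Recount eosinophils per lung in treated and isotype animals, since losses differ between models. Leave Ly6G out of the gates, or you may exclude the susceptible cells.
3. If numbers fell, test isotype-controlled anti-CCR3. It must spare neutrophils and at least match that eosinophil loss for the comparison to be fair.
4. Favor neutrophils if eosinophils were preserved or their removal changed nothing. Otherwise, first test anti-Ly6G in eosinophil-deficient mice, because the screen could target the wrong cell.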